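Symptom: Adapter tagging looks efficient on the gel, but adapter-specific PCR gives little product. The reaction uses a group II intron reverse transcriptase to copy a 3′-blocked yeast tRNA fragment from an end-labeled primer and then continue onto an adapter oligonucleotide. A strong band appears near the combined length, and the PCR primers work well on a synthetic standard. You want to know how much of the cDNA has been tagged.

Possible cause: Some of that band may lack adapter. The enzyme can jump into another tRNA fragment or onto its blocked end, and free primer can start at template ends.

Remedy: Cut out each longer band and sequence it using adapter-independent amplification. Multiply its intensity by the fraction of reads in which a properly primed, complete fragment copy continues into adapter. Sum these values to estimate the tagged signal. The size of the error is not generally established and amplification can bias reads, so also check that position in a reaction without adapter.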